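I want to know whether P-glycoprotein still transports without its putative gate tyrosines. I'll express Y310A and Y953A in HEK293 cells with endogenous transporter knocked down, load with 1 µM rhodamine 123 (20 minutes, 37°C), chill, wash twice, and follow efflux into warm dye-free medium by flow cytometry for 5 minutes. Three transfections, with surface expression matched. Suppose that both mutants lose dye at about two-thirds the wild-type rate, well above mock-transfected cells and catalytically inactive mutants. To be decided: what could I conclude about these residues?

Let's list what differs between our cells besides the mutation. Surface expression is matched, and passive leak and residual endogenous transport are shared with the mock and inactive controls. The starting dye load will differ, though, because active pumps expel rhodamine during loading. Could a weaker mutant simply look active because it starts fuller? If we compare fractional loss, ordinary leak is roughly independent of load, and the inactive controls, which start fullest, still lose dye slowly. Loading therefore cannot plausibly create the gap we see.

Next, rhodamine accumulates in mitochondria, so our rate includes its release from them. That step is shared, but it need not cancel in a ratio: if it partly limits wild-type efflux, the mutants will look closer to normal than they are. Shared leak compresses the ratio too, so we subtract the inactive-control rate constant. These effects could shift the two-thirds figure, but neither can make a dead pump outrun the controls.

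Finally, each mutant retains the other tyrosine, which might cover for the missing one. That limits how far we extend the result, while leaving the finding for each residue intact.

We can conclude that neither Y310 nor Y953 is individually essential for rhodamine 123 transport. Both alanine mutants retain substantial activity, with a reduction consistent with a contribution to binding or cycling. We should describe two-thirds as a relative cellular efflux rate, since it does not isolate turnover or establish a gating role. To claim transport without both tyrosines, we would add the Y310A/Y953A double mutant.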